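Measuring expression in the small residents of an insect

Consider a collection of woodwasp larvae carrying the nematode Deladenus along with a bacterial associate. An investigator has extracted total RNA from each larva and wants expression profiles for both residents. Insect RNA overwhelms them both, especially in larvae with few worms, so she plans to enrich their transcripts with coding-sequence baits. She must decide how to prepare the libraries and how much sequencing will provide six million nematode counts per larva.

One total RNA library per larva looks economical, because unbaited rRNA ought to wash away. For the bacterium, this can work well, with about 90% of its mapped reads being coding. The nematode in the same extract may yield only 20-30% coding reads amid heavy multimapping rRNA, and scarcity makes matters worse. Poly(A) selection ahead of capture raises that share to about half.

1. Divide the RNA before library construction. Use a poly(A)-selected library for nematode capture and a total RNA library for bacterial capture. Reserve a shared total RNA library for limiting material. Selection is unsuitable if the transcripts of interest have no poly(A) tails.

2. Base the baits on the annotation used for counting, since genes without baits are mostly lost. Screen against target and host rRNA, and exclude coding annotations that overlap rRNA from counts. The cause of carryover is unsettled, so screening is no assured remedy.

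3. Calculate reads as desired coding counts / (target-mapped fraction × coding fraction). Begin with coding fractions of 0.9 for bacteria, 0.45-0.55 for selected eukaryotic RNA and 0.2-0.3 for unselected eukaryotic RNA, taking the bottom of the range for scarce targets. Total RNA can also reduce the mapped fraction. Assuming 0.55 × 0.45 with selection, six million counts takes about 24 million reads. Assuming 0.25 × 0.20 without it, the requirement is 120 million. Duplicates add to both.

4. Run a pilot on the larva with the fewest worms, mapping to all organisms at once. Measure target-mapped, coding, multimapping and rRNA fractions. Retain multimappers, because rRNA loci are repeated. Update the depth, and consider remaking any unselected nematode library that rRNA dominates.

5. Subsample the finished data and confirm that the number of detected genes levels off.

These planning figures rest on little evidence, and findings differ between laboratories. Let your pilot decide whether they apply.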